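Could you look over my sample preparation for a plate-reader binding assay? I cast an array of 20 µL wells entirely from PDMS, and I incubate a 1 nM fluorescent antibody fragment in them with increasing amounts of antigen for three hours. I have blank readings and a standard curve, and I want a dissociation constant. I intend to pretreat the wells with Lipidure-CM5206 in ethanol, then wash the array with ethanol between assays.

Change the coating solvent first. Your wells share the weakness of PDMS channels: polymer deposited from ethanol may barely protect them, so protein losses could distort your constant.

1. Working in a hood with glassware, dissolve 36 mg Lipidure in 0.5 mL ethanol plus 4.5 mL chloroform, giving 0.5 wt%.
2. Briefly fill and empty the wells, trying a spare array for warping first.
3. Dry until shape and weight stabilise.

Chloroform probably lodges the chains in swollen PDMS, explaining why protection withstands ethanol washes. Evidence beyond albumin is lacking, so measure fragment recovery after three hours.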